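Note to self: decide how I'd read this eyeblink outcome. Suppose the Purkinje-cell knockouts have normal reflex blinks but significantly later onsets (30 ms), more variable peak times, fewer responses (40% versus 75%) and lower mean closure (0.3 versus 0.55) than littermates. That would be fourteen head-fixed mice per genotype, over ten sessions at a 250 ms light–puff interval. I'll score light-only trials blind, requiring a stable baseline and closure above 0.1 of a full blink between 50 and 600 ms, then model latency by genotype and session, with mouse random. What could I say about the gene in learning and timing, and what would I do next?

The puff tests the eyelid as well as teaching the mouse, and normal reflex blinks argue against a simple inability to close it. Head fixation adds stress, and the light can provoke startle, but littermates share both, and the 50 ms cutoff excludes the fastest reactions. Light-only trials keep the puff reflex out of my traces, while the baseline rule removes trials starting mid-blink.

The 0.1 threshold does more than identify responses, though. If I also take onset from that crossing, a smaller response will look later despite identical timing. For an illustrative linear rise over 200 ms, a closure of 0.55 crosses at about 36 ms and one of 0.3 at about 67 ms. That is my whole 30 ms difference. Smaller responses also have peaks more easily displaced by noise, and when true responses are scarce, spontaneous blinks make up more of what passes in that long window. Neither blinding nor a random mouse effect removes these biases.

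It matters what my closure means contain. If they include failures, the drop from 75% to 40% responding could explain nearly all of the difference, leaving actual responses similar in size. If they describe detected responses, the amplitude problem applies directly. Either way, I could say that losing the gene in Purkinje cells impairs acquisition or expression of conditioned responses, but these summaries wouldn't establish a separate role in timing.

My next step needs no new mice. I would rescale littermate responses to match the knockouts' trial amplitudes and response rate, keeping realistic baseline noise and spontaneous blinks, then run them through the same scoring and model. That shows how much apparent mistiming weak responding produces by itself.

If it reproduces the delay and peak scatter, I'll report impaired conditioned responding with no evidence of an independent timing defect. If the knockouts remain clearly later or more variable, I'll report that excess as support for a timing role and pursue it with a second interval.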